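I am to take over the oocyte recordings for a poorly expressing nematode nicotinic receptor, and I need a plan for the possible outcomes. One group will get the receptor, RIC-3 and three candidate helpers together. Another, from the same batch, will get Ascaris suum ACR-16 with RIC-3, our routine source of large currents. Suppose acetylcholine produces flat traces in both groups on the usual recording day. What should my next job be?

Flat traces arise whenever a link fails between injection and recording: the oocytes express poorly, the cRNA is degraded or never enters, the agonist doesn't arrive, or the clamp isn't working.

Should I split up the helpers? I would if the reference responded and the mixture stayed silent. Pools can conceal a useful helper, as happens with NRA-2 and Brugia malayi ACR-16, so I would add each candidate to RIC-3 separately before rejecting it.

Here, though, the Ascaris receptor is silent too, and it receives none of the three candidates. Mixing them cannot explain that failure. Whatever the fault turns out to be, such a run tells me nothing about the helpers.

That leaves ordinary troubleshooting. I'll inspect the oocytes, check cRNA integrity and the injection needle, make fresh acetylcholine, and test the perfusion, electrodes and amplifier. Then I'll inject the reference into a new batch. All three candidates stay on my list, and my next job is to get that control responding.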